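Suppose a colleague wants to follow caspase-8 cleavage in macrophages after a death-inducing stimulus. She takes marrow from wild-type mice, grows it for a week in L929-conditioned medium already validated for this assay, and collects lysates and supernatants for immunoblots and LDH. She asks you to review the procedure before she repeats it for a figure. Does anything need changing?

Trouble arises when the gene is being deleted. Casp8 flox/null marrow in L929 medium has failed to give deficient macrophages, for unsettled reasons, while flox/flox marrow with myeloid Cre in 100 ng/mL M-CSF can work without the RIPK blockade that hides some responses. Labs get different results, so such cultures need their yield, deletion and death checked. Her cells, however, are wild type. There is no deletion for them to escape, and her medium is validated for the assay. She should repeat the experiment as written.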